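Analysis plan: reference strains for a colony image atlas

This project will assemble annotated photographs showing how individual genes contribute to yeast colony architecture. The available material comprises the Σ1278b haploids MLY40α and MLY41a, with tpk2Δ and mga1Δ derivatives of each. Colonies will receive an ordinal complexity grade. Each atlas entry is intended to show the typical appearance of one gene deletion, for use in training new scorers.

Eligibility. Single-gene entries will use only strains whose RIM15 is intact by sequencing, as expected for MLY41a. MLY40α harbors the nonsense allele 1216G>T, which has little visible effect itself but magnifies both otherwise mild deletions. Even a paired parental photograph would therefore mislead. Knockouts carrying it will be captioned as double mutants and never pooled with the others.

Resolving differences. Where mating types disagree, we will cross the RIM15⁺ knockout to a differently marked rim15Δ strain and dissect tetrads. Several segregants per genotype will grow together on yeast extract and peptone agar with 0.5% glucose for blind grading on day six.

Calculation. Loss will equal the wild-type grade minus the mutant grade. It will be calculated within each mating type, because MATα modestly reduces complexity on its own account. We will record synergy when the double mutant's loss exceeds the sum of both single-mutant losses.

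Limits. Ordinal grades make this test approximate, and the prior evidence is qualitative. Full RIM15 deletion is typically more severe than the stop allele, so their images will be labeled separately.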